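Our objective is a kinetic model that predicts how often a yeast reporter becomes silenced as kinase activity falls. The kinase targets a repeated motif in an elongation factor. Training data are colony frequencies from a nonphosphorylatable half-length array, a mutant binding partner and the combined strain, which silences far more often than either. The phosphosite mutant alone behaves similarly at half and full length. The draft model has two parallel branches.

Before fixing the branches, we will measure the double mutant with a fully substituted, native-length array at the endogenous locus. Halving the array is a third mutation that can create synergy within one pathway, even when single mutants agree across lengths. How often this happens is unknown.

Using full-length single-mutant frequencies a and b, with negligible background, we will compare the double against max(a, b) and a + b − ab, allowing for replicate uncertainty. Matching the first favors one branch, while reaching or exceeding the second makes two more plausible. If unresolved, both models will be retained.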